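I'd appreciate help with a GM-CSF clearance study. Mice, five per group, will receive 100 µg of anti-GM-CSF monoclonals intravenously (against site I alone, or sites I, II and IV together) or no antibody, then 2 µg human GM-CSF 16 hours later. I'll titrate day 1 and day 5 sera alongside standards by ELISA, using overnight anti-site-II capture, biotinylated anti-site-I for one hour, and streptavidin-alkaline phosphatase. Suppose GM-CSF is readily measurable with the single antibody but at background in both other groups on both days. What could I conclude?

My first reading is that free GM-CSF disappears quickly, one antibody prolongs its life, and three antibodies form complexes that are rapidly cleared through Fc receptors. That is biologically plausible, but I need to ask whether this ELISA could see the cytokine if it remained.

The assay needs site II for capture and site I for detection, and the cocktail occupies both. I estimate that 100 µg of IgG is about 670 pmol, against roughly 130 pmol of GM-CSF. With IgG persisting for days, essentially all remaining cytokine should be antibody-bound at both sampling times. Standards made from free GM-CSF would not reveal this interference.

Does the signal with the single antibody reassure me? It shows that some site I becomes available, but in that group site II is free, so the cytokine is captured and excess competing antibody is washed away before detection. With the cocktail, capture itself faces competition from soluble anti-site-II. Dilution and overnight incubation might allow some exchange, but complexes held together at several sites can be very stable. Masking could therefore plausibly remove the whole signal, and I would see background whether or not the cytokine had been cleared.

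I can conclude that the single antibody keeps GM-CSF circulating longer than no antibody, although its level may be underestimated. I cannot conclude that the cocktail clears it. To settle that, I would spike GM-CSF into mouse serum with each antibody treatment at the expected concentrations, let complexes form, and measure recovery. If recovery is poor, I would dissociate the complexes with acid or alkali and verify recovery after neutralisation, or use an independent measurement such as a denaturing immunoblot after enrichment or labelled GM-CSF. Only absence in an assay shown to detect cocktail-bound cytokine would support clearance.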